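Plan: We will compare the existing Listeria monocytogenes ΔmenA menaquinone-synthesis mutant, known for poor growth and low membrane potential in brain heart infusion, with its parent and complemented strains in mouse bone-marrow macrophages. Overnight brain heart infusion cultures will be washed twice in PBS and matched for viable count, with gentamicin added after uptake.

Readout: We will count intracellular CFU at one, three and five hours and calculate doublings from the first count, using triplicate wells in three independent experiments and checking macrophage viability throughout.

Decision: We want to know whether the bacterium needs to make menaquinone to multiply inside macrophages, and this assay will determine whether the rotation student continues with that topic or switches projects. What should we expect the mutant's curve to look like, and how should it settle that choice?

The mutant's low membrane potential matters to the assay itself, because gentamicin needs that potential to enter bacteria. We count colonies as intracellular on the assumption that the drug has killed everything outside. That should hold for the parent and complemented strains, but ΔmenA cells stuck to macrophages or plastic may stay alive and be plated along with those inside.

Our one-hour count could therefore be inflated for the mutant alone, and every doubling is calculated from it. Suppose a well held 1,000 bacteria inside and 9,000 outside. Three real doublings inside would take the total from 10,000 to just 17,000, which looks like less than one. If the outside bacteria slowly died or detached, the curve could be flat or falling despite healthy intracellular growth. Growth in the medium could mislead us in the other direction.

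We can cover that by confirming that our gentamicin dose kills the mutant in medium alone. Suppose it does, and the mutant then climbs alongside the parent. Would that show synthesis is unnecessary? Deleting menA stops production, but the cells may pick up menaquinone from rich broth and keep it in their membranes through both washes. A reusable cofactor runs down mainly by dilution, so eight times the minimum needed would cover three doublings. Too little for good growth in broth might still be plenty in the cytosol.

A normal curve over five hours is thus quite possible, and it cannot decide the student's project. We will compare inocula grown in defined medium with limiting or ample menaquinone, choosing a low dose that restricts yield without killing the cells, and test each with and without menaquinone restored during the assay. A defect that appears after depletion and is rescued by the supplement means the student continues. If depleted cells match the parent through extended sampling, switching is justified.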